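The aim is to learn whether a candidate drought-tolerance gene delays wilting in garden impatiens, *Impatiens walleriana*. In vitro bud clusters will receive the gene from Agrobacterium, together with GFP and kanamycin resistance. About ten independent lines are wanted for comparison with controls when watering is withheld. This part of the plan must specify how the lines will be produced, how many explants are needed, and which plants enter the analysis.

Clusters will be co-cultivated for six days before selection. One or two days gives no GFP expression in this tissue, against roughly 30% of explants after six or seven, so a conventional short schedule could leave nothing to analyse.

Clusters of about 5 mm will soak for 30 minutes in bacteria at OD600 0.5 (half-strength MS, 30 g/L sucrose, 0.2 mM acetosyringone, pH 5.4). Once drained, they will lie on filter paper with 40 µL of inoculation medium per 100 mm dish, without agar, at 24°C in darkness, with checks for drying and overgrowth. Shoot induction with 250 mg/L carbenicillin and 50 mg/L kanamycin will follow, and fluorescent shoots will be elongated and rooted under selection.

Is this sure to work? The advantage of six days over two in these clusters can be relied on, and the procedure yields independent transgenic plants from about one explant in ten. Any particular fluorescent shoot, however, may lack an integrated gene. We will therefore inoculate at least 100 clusters and admit only lines confirmed by Southern blot to the drought comparison.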